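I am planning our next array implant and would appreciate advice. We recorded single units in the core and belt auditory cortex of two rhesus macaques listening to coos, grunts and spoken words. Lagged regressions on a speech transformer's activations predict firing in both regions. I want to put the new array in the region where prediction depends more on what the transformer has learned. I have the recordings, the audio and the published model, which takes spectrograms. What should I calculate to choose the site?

Calculate, for each unit, the trained model's held-out score minus that of a default-initialized transformer, and compare those differences between regions.

Make that reference from the architecture's configuration, with several seeds, the same fixed preprocessing, and none of the learned weights or normalization statistics. Avoid making it by permuting the published weights. Permutation can wipe out acoustic detail that default weights preserve, so a region that merely follows the spectrogram could appear highly dependent on learning and attract your implant.

Before comparing sites, fit the same lagged regression to the transformer's input. In both regions, the reference's early layers should come close to this score. If they are far below it, check for saturated or silent network units. Also plot a strong acoustic baseline, picked on validation data from options that include a cochleagram and log-mel features.

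With spectrogram input, the gains may be modest, so see whether the regional difference holds across seeds and animals. The cost of permutation is not well established across architectures. You can measure yours as default-initialized minus permuted.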